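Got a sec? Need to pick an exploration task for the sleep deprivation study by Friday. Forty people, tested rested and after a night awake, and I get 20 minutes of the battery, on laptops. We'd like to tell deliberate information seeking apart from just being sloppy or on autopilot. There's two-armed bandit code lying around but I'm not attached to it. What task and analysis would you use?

I'd use the Horizon Task (Wilson and colleagues, 2014), which you can probably build from your two-armed code. Four forced choices control what people know, followed by either one or six free choices. Information only pays in the longer games, so deliberate exploration should increase with horizon, while general sloppiness shows up in both.

1. Aim for about 80 games, crossing horizon with equal or unequal information. That's 600 responses, so pilot the timing and allow for tired people being slower.
2. Train people beforehand, counterbalance session order, test at the same clock time and use different, matched payoff sets.
3. Analyse the first free choice. Your primary test is the sleep by horizon interaction on choosing the less sampled option, using mixed logistic regression adjusted for the observed reward difference.
4. Then fit a hierarchical model with information bonus and decision noise by horizon, plus side bias and repetition terms for autopilot. Errors on easy, short games give you a lapse measure.

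Simulate the design before Friday, because 80 games is a shortened version and better suited to group effects than individual scores. If power looks poor, use mostly unequal information games. A drifting bandit is better if you mainly care about tracking change, but it entangles reward and uncertainty. If the battery lacks a vigilance test, try to squeeze in the three-minute PVT.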